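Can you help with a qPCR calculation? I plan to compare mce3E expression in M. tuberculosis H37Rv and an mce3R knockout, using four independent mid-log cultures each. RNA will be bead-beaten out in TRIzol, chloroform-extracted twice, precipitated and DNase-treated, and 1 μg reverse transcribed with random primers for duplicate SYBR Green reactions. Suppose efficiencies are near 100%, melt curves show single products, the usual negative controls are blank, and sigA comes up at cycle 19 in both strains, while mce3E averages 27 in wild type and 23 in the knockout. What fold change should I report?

Let's start by subtracting the reference. In wild type, we have 27 − 19 = 8 cycles, and in the knockout, 23 − 19 = 4. That gives a ΔΔCt of −4, and at near 100% efficiency each cycle is a doubling.

Could genomic DNA distort this? Bead-beating releases plenty, and it would give the same melt peak as cDNA. It would inflate the weaker wild-type signal most, shrinking the apparent difference. To supply even a tenth of that signal, though, DNA alone would have to come up around cycle 30. We have TRIzol partitioning, DNase treatment and blank negative controls, which for RT-qPCR normally include no-RT reactions. Those would readily show that much DNA, so we can set it aside.

We also need sigA to be a stable reference. It sits at cycle 19 in both strains from equal RNA inputs at the same growth phase, so nothing suggests a meaningful shift.

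We therefore report 2^4, or about 16-fold higher mce3E expression in the knockout than in wild type, normalised to sigA. That is a log2 fold change of 4, and its direction fits the loss of the Mce3R repressor.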